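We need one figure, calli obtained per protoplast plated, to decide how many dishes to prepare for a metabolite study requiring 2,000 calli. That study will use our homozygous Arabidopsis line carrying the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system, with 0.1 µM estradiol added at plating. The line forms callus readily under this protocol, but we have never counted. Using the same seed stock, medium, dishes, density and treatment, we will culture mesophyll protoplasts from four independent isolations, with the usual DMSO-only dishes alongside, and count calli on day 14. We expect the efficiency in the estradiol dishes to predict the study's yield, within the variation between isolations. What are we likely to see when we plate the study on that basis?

The figure I need is the yield under the study's own conditions, so I should check whether anything separates the pilot from the study. Seed stock, medium, dishes, density and estradiol treatment are all the same. The line is homozygous, so segregation will not change the proportion of inducible cells.

Could the induction mislead me? Estradiol at 0.1 µM might induce YUC1 only partly or fade during culture, and auxin made inside the cells need not act like auxin in the medium. But any such effect will occur in both runs, and the line already forms callus readily under this protocol. Leaky XVE activity might give calli in the DMSO dishes too. That would matter if I were attributing callus to induction, but I need only the total in the estradiol dishes, with nothing subtracted.

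What about scale? Protoplasts condition their medium and may share auxin, so yield need not be proportional to density. However, I will scale by adding identical dishes at the same density, which leaves each cell's surroundings unchanged. Neighbouring colonies might merge, but they would do so in the study as well, and I want calli obtained rather than the number of founding cells.

Protoplast quality does vary between preparations, and that is probably the largest uncertainty. Four independent isolations sample it directly, giving a rough spread that is adequate for planning dishes. Counting noise at 2,000 calli is about the square root of 2,000, or 45, which is only around 2%.

I find nothing that would shift the study systematically away from the pilot, so I expect its day-14 yield to match the prediction, roughly within the variation between isolations. I will go ahead as planned and calculate the dish number from the estradiol efficiency, using the lower end of the observed range because 2,000 is a minimum.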